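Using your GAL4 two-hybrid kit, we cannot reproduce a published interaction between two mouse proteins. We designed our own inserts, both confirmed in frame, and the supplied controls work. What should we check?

Since the controls work, first compare your inserts with the published constructs. Different boundaries, isoforms or orientation are the likeliest cause. Full-length proteins often fail where fragments work, particularly if they include signal peptides or several membrane segments. However, if you trimmed off a single C-terminal membrane anchor, try restoring it with GAL4 at the N-terminus, since binding can depend on that region. Match the authors' design and test both orientations.

Next, blot for both fusions, since being in frame doesn't guarantee expression. If one is missing or the colonies are tiny, try a shorter domain.

Your selection may also be too stringent. Spot on -Leu/-Trp/-His with 0, 1 and 5 mM 3-AT for up to seven days, beside empty vector controls, and check whether the paper added a ligand or third protein.

The most decisive test is running the authors' plasmids in your strain. If they used another method, yeast may lack a necessary modification, so try co-immunoprecipitation in mammalian cells.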